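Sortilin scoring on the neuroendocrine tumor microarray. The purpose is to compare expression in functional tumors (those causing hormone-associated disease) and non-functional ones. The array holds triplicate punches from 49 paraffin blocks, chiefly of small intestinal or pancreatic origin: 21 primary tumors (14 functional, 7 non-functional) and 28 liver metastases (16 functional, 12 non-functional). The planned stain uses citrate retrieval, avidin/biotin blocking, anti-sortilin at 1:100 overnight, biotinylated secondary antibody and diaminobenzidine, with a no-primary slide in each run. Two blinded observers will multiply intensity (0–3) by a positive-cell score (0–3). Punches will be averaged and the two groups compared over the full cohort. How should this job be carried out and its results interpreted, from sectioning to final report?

Sortilin is immobilised at fixation, but its epitopes can deteriorate on stored cut sections. Fresh sections stained together make this unlikely to favour either group. Endogenous liver biotin is already addressed by blocking and the no-primary slide.

Pooling could matter if expression varies by site. Metastases make up 53% of functional and 63% of non-functional samples, so even a three-point difference between primaries and metastases would shift the comparison by only about 0.3 on the nine-point scale. Organ of origin could be less balanced and should be tabulated, but a spurious result requires both a substantial imbalance and a substantial expression difference between organs.

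The job can proceed as planned. Cut roughly 4 μm sections, confirm tumor on an H&E section, and stain with citrate retrieval, peroxidase and biotin blocks, a known positive tissue and uniform development time. Score only tumor cells, reconcile observer disagreements, and average evaluable punches per block, accounting for any blocks from the same patient. Compare the 30 functional and 19 non-functional samples with a rank-based test, reporting the effect size, confidence interval and breakdowns by origin and site. A difference that holds across those breakdowns indicates association with hormonal activity without proving causation, while a null result excludes only a large difference.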